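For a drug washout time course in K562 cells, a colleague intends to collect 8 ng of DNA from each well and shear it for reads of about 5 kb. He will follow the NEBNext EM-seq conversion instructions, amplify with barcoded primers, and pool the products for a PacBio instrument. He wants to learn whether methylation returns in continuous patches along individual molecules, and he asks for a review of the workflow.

The design needs one amendment. Following the conversion instructions means denaturing in 20% formamide at 85 °C, and small inputs of multi-kilobase DNA give more amplified library with about 67% formamide at 80 °C. That gain comes before pooling or loading, so the choice of sequencer does not remove it. His reagents, human cell line, input and fragment size all fit the conditions in which it is known to occur. Left unchanged, the workflow would still give products, with nothing to tell him that he could have had more.

He should process each well in this order.

1. Include unmethylated control DNA sized like the sample, prepare the ends and ligate the adapters.
2. Oxidize with TET2, then bind and wash the DNA on beads.
3. Release it into just 6.6 µL of elution buffer.
4. Mix the eluate with 13.4 µL of formamide.
5. Place it in an 80 °C block for 10 minutes, with ice alongside so that every well can be cooled immediately.
6. Add 80 µL of deamination mix containing the kit's usual amounts of APOBEC reagents, and incubate normally. No cleanup belongs before this addition, because the enzyme handles the diluted formamide, now about 13%.
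7. Purify the converted DNA and run the barcoding PCR with a polymerase that reads uracil and an extension long enough for the inserts.
8. Quantify and size the products, pool them, and complete the instrument's library preparation. Confirm from the control reads that conversion is nearly complete.

Libraries prepared like this also contain fewer duplicates and cover more CpGs, though other parts of the workflow may share the credit. He should plan around the yield benefit and use the amended denaturation at every time point, including the untreated baseline.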